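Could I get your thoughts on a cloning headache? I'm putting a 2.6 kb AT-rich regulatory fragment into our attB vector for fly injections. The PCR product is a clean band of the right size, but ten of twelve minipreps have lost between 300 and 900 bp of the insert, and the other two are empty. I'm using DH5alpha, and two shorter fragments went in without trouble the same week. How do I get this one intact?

The fragment is most likely unstable in E. coli. Long AT-rich stretches and repeats tend to delete, particularly at high copy number, and the deleted plasmids then outgrow the intact one. I would transform a fresh ligation or assembly into NEB Stable or Stbl3 and do the recovery, plates and cultures at 30°C, dropping to 25°C if needed.

Give the plates 24 to 48 hours and favor the small colonies. Screen about 24 by colony PCR with flanking vector primers, extending at 60 to 65°C for about two minutes per kb, since very AT-rich templates can fail at 72°C. Grow the positives in LB, harvest before saturation and confirm by digest.

The other possibility is that you are cloning minor, shorter PCR products, which go in preferentially even when the band looks clean. Gel purify the insert using blue light, and dissolve the slice at room temperature to 37°C so that the AT-rich DNA stays double stranded. To distinguish the causes, sequence three deleted clones and restreak any full-length clone you get. Truncations ending in a primer at an internal site suggest mispriming, whereas internal deletions between repeats suggest slippage or recombination. New deletions arising from an intact clone confirm that the bacteria are responsible.

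If it still deletes, reduce the copy number, either with a strain such as CopyCutter EPI400 or with an attB backbone such as P[acman], grown in EPI300 and induced only before harvest. Reversing the insert can also help if your experiment allows it. As a last resort, use the breakpoints to locate the unstable stretch and test overlapping subfragments, bearing in mind that it may be functionally important.

Once you have a good clone, freeze a glycerol stock immediately and start the midiprep from a fresh colony. Get whole-plasmid sequencing on the actual prep you will inject, because deletions can reappear during scale-up.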